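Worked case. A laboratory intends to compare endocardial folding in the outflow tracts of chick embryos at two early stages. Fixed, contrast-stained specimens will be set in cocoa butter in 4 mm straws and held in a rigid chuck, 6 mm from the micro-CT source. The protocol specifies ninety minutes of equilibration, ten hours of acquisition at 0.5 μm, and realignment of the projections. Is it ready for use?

Consider first the combination of proximity, duration and a delicate subject. A sample near a warm component absorbs heat throughout an experiment, and may respond by changing shape. Precautions designed to hold its position, or to recover that position afterwards, leave such changes untouched.

In this protocol the X-ray source is the warm component, and the single-cell endocardium is the structure least able to resist. It can fade and blur, probably because of radiant heat, and its folds might collapse as other thin membranes can. Real folds might be missed, and if one stage is more fragile, the damage could pass for a developmental difference.

The protocol needs reflective Mylar around each straw, to reduce heating without appreciably weakening the beam. The embedding can remain, because cocoa butter, although a crystalline fat, provides a uniform background at 0.5 μm. Apply a few snug layers over the specimen, attach them outside the field of view, and verify clearance through 360 degrees. Since the size of the benefit is uncertain, compare same-angle projections several minutes apart after equilibration. If movement remains, add layers or increase the distance from the source.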